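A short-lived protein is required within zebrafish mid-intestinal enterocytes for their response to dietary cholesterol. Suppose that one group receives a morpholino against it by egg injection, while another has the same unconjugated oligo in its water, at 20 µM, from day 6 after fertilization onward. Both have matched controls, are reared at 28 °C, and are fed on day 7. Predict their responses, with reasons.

The target cells continuously engulf the fluid beside them. Such cells can acquire an effective dose of a membrane-impermeant reagent even when much remains trapped in endosomes.

Here swallowed water supplies fresh oligo to the enterocytes, whereas the injected dose has largely worn off. Treating the bath as ineffective would get the comparison backwards. The injected group should respond almost normally, and the soaked group should respond less, if the protein falls far enough.

Immersion in 20 µM ordinary morpholino from day 6, for 24 hours before and throughout the challenge, gives partial but functionally useful knockdown without gavage or a carrier. Uptake is confined to pinocytic mid-intestinal enterocytes, so measure both protein and response in that segment, and confirm any effect with a second oligo and a dose series.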